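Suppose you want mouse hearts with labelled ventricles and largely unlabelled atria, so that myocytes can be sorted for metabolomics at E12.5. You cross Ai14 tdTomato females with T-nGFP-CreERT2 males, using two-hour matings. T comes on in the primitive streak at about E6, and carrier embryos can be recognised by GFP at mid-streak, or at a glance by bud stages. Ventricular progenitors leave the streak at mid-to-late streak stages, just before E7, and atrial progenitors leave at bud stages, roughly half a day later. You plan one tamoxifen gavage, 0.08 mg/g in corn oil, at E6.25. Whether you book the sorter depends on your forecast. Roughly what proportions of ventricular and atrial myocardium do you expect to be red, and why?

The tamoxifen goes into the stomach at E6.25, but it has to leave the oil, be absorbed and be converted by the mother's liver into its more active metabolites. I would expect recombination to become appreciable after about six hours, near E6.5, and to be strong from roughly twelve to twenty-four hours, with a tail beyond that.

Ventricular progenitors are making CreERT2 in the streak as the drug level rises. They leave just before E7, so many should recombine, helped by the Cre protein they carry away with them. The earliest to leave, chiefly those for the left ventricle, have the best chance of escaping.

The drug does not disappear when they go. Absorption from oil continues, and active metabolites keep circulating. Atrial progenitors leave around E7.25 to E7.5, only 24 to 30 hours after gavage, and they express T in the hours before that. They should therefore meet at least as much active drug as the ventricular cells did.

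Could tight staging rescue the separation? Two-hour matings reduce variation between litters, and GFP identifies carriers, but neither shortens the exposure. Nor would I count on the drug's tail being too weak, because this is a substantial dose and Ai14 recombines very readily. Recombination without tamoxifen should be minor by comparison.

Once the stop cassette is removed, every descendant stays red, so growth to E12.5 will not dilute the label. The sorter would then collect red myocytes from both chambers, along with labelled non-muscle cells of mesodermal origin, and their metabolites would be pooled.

Before putting numbers on this, I should ask whether the two groups contain equal amounts of enzyme. Carriers can be recognised at mid-streak but are obvious at a glance by bud stages. GFP and CreERT2 come from the same allele, so that hints at more Cre in the later cells. A larger streak would also look brighter, which keeps this from being proof.

If the hint holds, ventricular progenitors pass through while the driver is weak and then switch it off, so many escape even with drug present. Atrial progenitors have more Cre, and probably have it for longer, while tamoxifen is still active. Both differences favour the atria. The size of the gap cannot be calculated from these facts and has to be measured.

I forecast mostly red atria, perhaps 80% or more, and patchy ventricles, probably under half red. I am fairly confident of that direction and much less sure of the figures. It is the reverse of what you need, so I would not book the sorter. Section one litter at E12.5 and measure the red fraction of each chamber before redesigning the labelling.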